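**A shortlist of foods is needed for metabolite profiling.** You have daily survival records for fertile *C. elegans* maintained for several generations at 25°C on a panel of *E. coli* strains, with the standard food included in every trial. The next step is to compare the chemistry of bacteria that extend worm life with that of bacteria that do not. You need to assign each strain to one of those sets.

**Likely trouble:** Sorting by logrank significance can put beneficial foods in the inactive set. Diet at 25°C chiefly affects young adults, and survival curves later meet or cross. Even a gain of about two days can go undetected, blurring the chemical comparison.

**Remedy:** Specify the early-weighted generalized Wilcoxon test before analysis. For each strain and its control, run `survdiff(Surv(day, dead) ~ food + strata(trial), data = candidate, rho = 1)`, then adjust for multiple comparisons. List logrank results (`rho = 0`) alongside. If those came first, mark Wilcoxon as post hoc and confirm it in a new trial before profiling.

Estimate each Kaplan-Meier mean difference with its confidence interval, and record the age at 75% mortality. Call a strain inactive only when the interval excludes a meaningful gain. Leave uncertain strains unclassified.

**Check:** Average −ln(1 − deaths/number at risk) across trials for each day and plot it on a log axis. A gap that closes indicates reduced early mortality. Some diets act proportionally or late, and their confirmation trials should prespecify logrank.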